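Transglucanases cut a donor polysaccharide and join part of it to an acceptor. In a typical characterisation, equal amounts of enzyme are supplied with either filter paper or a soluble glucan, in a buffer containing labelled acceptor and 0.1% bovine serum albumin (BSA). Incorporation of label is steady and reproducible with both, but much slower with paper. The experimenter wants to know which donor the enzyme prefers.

**1. Why does the slower rate not settle the matter?**

With so little BSA, enzyme probably adsorbs to the paper and reaches few chains. Its rate can be steady and reproducible yet strongly suppressed. Around 3% BSA can relieve this while hardly altering activity on soluble donors. That dose derives from a single enzyme, so it needs checking.

**2. Which two measurements should come next?**

First, assay both donors with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, always applying 20 µl per 20 mg of paper. Second, at each level, leave enzyme on paper overnight in a humid container without acceptor. Elute in buffer for about six hours and assay on the soluble glucan. Calculate recovery as eluate activity divided by the activity of a matching paper-free control.

**3. How are the results interpreted?**

If only the paper rate climbs, and recovery climbs too, adsorption is supported. If both rates climb, suspect general stabilisation. Compare donors at the lowest BSA level giving near-maximal paper activity, and state it. A ratio still shifting with BSA cannot show preference, and even a stable one does not prove intrinsic specificity.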